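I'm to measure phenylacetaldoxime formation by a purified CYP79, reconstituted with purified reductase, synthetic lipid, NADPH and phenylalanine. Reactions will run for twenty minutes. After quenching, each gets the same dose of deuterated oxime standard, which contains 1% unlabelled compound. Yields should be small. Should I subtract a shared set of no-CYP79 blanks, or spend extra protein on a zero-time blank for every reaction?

A small signal and an enzyme-free blank make me ask whether adding enzyme could change the background. That happens in leaves, where an active CYP79 can wipe out the glucosinolate formed without it, possibly by competition, and subtraction then removes real product.

But that requires a background which the working enzyme can influence. My tubes contain no host metabolism. The unlabelled oxime in the blank arrives with the standard, after the enzyme is dead, and in the same amount everywhere. Individual zero-time blanks would use up protein to give me that same number.

I'll run shared no-CYP79 blanks in triplicate, and subtract their mean unlabelled-to-labelled peak ratio from each reaction.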